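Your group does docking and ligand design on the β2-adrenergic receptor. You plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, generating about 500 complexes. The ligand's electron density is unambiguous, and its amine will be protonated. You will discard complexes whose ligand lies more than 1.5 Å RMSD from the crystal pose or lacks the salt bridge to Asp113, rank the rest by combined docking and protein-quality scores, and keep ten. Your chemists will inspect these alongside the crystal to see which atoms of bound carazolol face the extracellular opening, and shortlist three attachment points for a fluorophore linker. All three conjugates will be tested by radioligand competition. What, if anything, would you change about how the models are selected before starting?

Carazolol has unambiguous density, and the chemists want to know which of its atoms face the extracellular opening. The crystal already supplies most of that answer, with the models showing how much the surroundings might give. Filtering on the known pose would be circular if the aim were to validate docking, but here it simply uses good evidence.

The cutoff could admit some misleading local movement. With 22 heavy atoms, an RMSD of 1.5 Å allows three atoms to move about 4 Å if the others stay still, enough to turn the isopropyl group. However, the salt bridge anchors the amine, and the chemists will see any such departure against the crystal. Reversing the whole ligand would move many atoms by 5 to 10 Å and fail the filter.

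The combined score may rank the survivors noisily, and the ten could be near duplicates. Yet typical differences of about an ångström are small beside a route to solvent roughly ten ångströms long. Choosing another ten should seldom turn a buried position into an exposed one, so clustering or reweighting is unlikely to alter the shortlist.

Discarding unusual poses could hide one that a conjugate adopts. Still, carazolol binds with subnanomolar affinity, and the purpose is to preserve that binding mode. Poses of the unmodified ligand would be weak evidence for how a bulky conjugate rearranges. Requiring the Asp113 contact likewise suits the protonated amine.

The larger uncertainty comes from the linker and dye themselves. A penalty of only 1.4 kcal/mol costs tenfold in affinity, which is finer than docking scores reliably resolve. Radioligand competition on all three conjugates will measure that cost directly.

I would leave the selection unchanged and start, letting the crystal take precedence wherever a model disagrees about the ligand's orientation. I am confident that this is adequate for shortlisting attachment points, though less sure that all three conjugates will retain high affinity.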